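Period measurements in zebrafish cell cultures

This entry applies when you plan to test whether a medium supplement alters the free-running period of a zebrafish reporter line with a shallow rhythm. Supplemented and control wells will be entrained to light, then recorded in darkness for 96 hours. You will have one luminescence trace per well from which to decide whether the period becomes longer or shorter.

1. Remove an exponential trend, test rhythmicity by FFT at p < 0.05, and record each group's pass rate. Software can find peaks even in noise.

2. Starting again from raw data, subtract a 24-hour running mean and smooth over 3 hours to reduce drift and jitter.

3. For hours 24 to 96, calculate period by damped cosine and by mean spacing of peaks, troughs, rising mean-crossings and falling mean-crossings. This is the essential step. Estimators can give opposite directions in weakly rhythmic human MCF7 cells, so check for that in fish cells too.

4. Test each group difference with 10,000 label permutations, applying Bonferroni correction for five tests. List all five, since an average conceals disagreement.

5. If significant results conflict, rerun with rhythmic wells only. Compare signs and sizes, as fewer wells give less power. Agreement now is tentative and does not reveal the cause, so report both runs.

6. State a firm direction only when both groups cycle reliably and several estimators significantly agree without significant opposition. If the conflict remains, enter the effect as unresolved.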